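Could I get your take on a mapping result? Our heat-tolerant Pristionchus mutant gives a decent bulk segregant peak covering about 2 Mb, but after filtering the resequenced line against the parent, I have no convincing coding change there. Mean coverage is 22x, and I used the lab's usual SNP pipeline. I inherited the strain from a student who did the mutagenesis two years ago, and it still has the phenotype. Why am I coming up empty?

My best bet is a lesion your SNP pipeline cannot see or has filtered out. A persistent phenotype and a clear peak suggest the mutation is there, and 22x is usually adequate. I would check these in order.

1. It is a deletion, insertion or rearrangement. Run Manta or Delly, and compare mutant and parent in IGV for coverage gaps, clipped reads and abnormal pairs. Check which mutagen was used, since TMP/UV makes deletions especially likely.
2. A real variant was discarded. Inspect unfiltered calls and poorly covered exons, and confirm that the parent sample predates the mutagenesis.
3. The annotation missed it. Pristionchus gene models are imperfect, so compare every mutant-specific variant with RNA-seq and current annotation, including splice sites and possible regulatory changes.
4. The gene lies outside your window or is missing from the reference. Widen the interval, since bulk peaks are imprecise, and use the newest assembly.

Start with IGV, as 2 Mb is manageable in an afternoon. Load the tolerant bulk's reads too, because they add depth and the causal lesion should be strongly enriched there.

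If nothing emerges, get long reads from mutant and parent and narrow the interval with individual recombinants. Then confirm your best candidate by recreating it in the parent with CRISPR.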